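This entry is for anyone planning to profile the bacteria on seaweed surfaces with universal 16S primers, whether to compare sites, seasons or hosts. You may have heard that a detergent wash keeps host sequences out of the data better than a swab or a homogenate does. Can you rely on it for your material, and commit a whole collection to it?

For frozen Palmaria stenogona and Saccharina japonica, you can rely on a reduction. Swabs and homogenates of these species lose a greater share of reads to chloroplasts, an effect thought to stem from damage to host cells. Even after washing, the red alga can give up to roughly four chloroplast reads in ten. In Ulva lactuca, washing offers no clear improvement on homogenizing in this respect.

1. Decide whether you need a pilot. With fresh tissue, other species or another detergent, either preparation might disappoint. Take three pieces through the wash and three through your usual method, using the same kit.
2. Place 1.5–5 g of tissue in phosphate-buffered saline with 1% BFR Peroxyvir, and shake at 25 °C and 180 rpm for two hours. Washes yield less DNA than swabs or homogenates, and this biofilm remover increases average recovery more than twofold over buffer alone.
3. Spin at 300 × g for 15 minutes and save the supernatant. This removes debris.
4. Spin the supernatant at 10,000 × g for 10 minutes at 4 °C to collect the bacteria.
5. Extract the pellet with GeneJET Genomic, or with QIAamp Fast DNA Stool for kelp. On the whole, both give more repeatable profiles and fewer chloroplast reads than PowerSoil or PowerFecal. Keep QIAamp kelp extracts even when the DNA is near the detection limit. They give normal read counts, perhaps because the kit removes inhibitors such as alginate.
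6. Test PCR at full strength and at tenfold and hundredfold dilution, since washed samples can still be inhibited. If only dilutions amplify, try QIAamp or find out whether further purification helps.
7. Sequence a reagent blank. GeneJET reagents add reads, which matters when sample DNA is scarce.
8. Keep one preparation throughout a project, because the choice alters the proportions of some bacterial groups.

Wash frozen collections of the two named species from the outset. Commit any other collection once its pilot shows a lower chloroplast share with sufficient bacterial reads.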